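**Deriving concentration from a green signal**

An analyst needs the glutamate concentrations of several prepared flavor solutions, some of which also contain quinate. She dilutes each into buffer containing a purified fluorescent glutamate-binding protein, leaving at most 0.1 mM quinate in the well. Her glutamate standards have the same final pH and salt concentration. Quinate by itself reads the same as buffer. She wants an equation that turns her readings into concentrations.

Most people would first invert the standard curve, and following the signal to its source shows why that works here.

In a living reporter, fluorescence is F = g(L), where the internal ligand concentration L depends on precursor uptake and conversion. A second substrate can change those processes, or the cell's response g, without ever becoming ligand. It can thus be silent alone and still amplify a signal, as quinate does for benzoate-fed muconate reporters in *Corynebacterium glutamicum* ΔcatB.

This analyst adds the ligand directly to purified protein. There is no uptake, metabolism or gene expression to alter, so ordinary binding applies.

For one binding site, with ligand in large excess over protein, the occupied fraction is θ = L/(K + L), where K is the dissociation constant. Fluorescence runs from the blank value F₀ to the saturated value F_max, giving F = F₀ + (F_max − F₀)θ. Rearranging gives

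L = K(F − F₀)/(F_max − F).

She should fit the three constants to her standards, calculate L for readings comfortably below saturation and multiply by the dilution factor.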